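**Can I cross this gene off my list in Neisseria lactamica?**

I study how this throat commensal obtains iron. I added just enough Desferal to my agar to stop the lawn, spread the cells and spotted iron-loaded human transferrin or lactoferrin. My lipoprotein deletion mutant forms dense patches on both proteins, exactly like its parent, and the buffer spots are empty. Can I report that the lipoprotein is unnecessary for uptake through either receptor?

**Best answer**

Not yet. First find out whether cells with no receptor would also grow on those plates. Empty agar shows only that the medium supplies too little iron. Transferrin probably releases some iron at the spot, where other transporters can collect it, so a mutant with a dead receptor pathway may look normal. That explanation is inferred, but you can test for the unwanted growth directly.

1. Obtain known receptor-null mutants in your parent background, lacking TbpA for transferrin and LbpA for lactoferrin.
2. Pour plates with 10, 20, 30, 40 and 50 µg/ml Desferal. This series comes from *Moraxella catarrhalis*, so your species and medium may need a different span.
3. Spread 100 µl of log-phase culture diluted to OD600 0.05, without prior iron starvation.
4. Spot 5 µl of each iron-loaded protein at 50 mg/ml directly on the agar. Include buffer and a non-host transferrin.
5. **Keep only concentrations at which the receptor mutant fails and the parent grows strongly.** This step matters most. Decide separately for each protein, because lactoferrin holds its iron more tightly.
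6. Test your lipoprotein mutant at the bottom and top of each accepted range, with the receptor mutants in every run.
7. Resuspend each patch in 1 ml of buffered saline and read OD600, using five or six replicates.

If your mutant grows normally at both ends while the receptor mutants fail, you can call the gene dispensable under those conditions. If a receptor mutant grows, repeat with more chelator.

Do not simply jump to the highest concentration, because severe restriction can make a helper gene look essential. Suspect an indirect contribution if your mutant keeps some growth where the receptor mutant has none, or struggles on both proteins. Follow up such a defect with complementation and double mutants.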